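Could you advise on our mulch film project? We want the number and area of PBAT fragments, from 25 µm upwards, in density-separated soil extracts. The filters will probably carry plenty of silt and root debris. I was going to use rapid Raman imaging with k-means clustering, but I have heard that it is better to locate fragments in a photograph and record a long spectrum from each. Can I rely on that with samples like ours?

You can rely on it only if the filters are sparse and reasonably clean. Rapid clustered imaging loses particles and a great deal of area with polylactide, and targeting from a photograph finds roughly twice as many. Whether PBAT in soil gains as much is less certain, and the outcome varies from lab to lab. Targeting also has weaknesses: touching fragments are undercounted, and on a crowded, dirty filter most spectra can fail to match.

1. Clean up the extract and divide it among filters until the particles are separate. This matters most for your samples.
2. Take darkfield images at 2 µm per pixel, which puts your smallest fragments comfortably above 50 pixels.
3. Obtain counts and estimated areas by adaptive thresholding, tuned to images you have marked by hand.
4. Record about 20 seconds near each particle's centre and search a library. Report anything unmatched as unidentified.
5. Overlay your rapid map on a few of these fields and compare confirmed PBAT counts and outlines.

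If the map comes close enough for your soil comparisons, keep it. Otherwise, process the extracts by targeting.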